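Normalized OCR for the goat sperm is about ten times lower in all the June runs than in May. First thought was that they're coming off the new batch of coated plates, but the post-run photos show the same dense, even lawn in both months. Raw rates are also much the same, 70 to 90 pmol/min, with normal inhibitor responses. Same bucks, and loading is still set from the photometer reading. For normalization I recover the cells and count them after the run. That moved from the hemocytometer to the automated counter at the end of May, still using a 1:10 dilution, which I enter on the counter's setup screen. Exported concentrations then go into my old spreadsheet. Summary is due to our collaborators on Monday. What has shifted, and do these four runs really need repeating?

My best bet is that the dilution is being applied twice. The counter already corrects for the 1:10 you enter, and your hemocytometer spreadsheet probably multiplies by ten again. That would inflate cell numbers tenfold and cut normalized OCR by the same factor. With unchanged raw rates, lawns and inhibitor responses, the four runs should only need recalculating.

1. Follow one June well from the exported concentration to the final cell number. The total should be the exported cells per mL multiplied by the recovery volume in mL. Compare it with the number loaded, since apparently recovering several times more sperm than you added confirms a counting or calculation error.

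2. If the spreadsheet has an extra factor of ten, remove it for the automated counts only and recalculate. Check any late May runs that used the counter too.

3. If the formula is right, check the dilution saved on the counter and the export units, then count one suspension by both methods. Look at the counter's image to see that it is marking sperm heads. If the original counts prove unusable, normalize both months to the photometer-based number loaded, which is reasonable given the similar lawns.

For Monday, send the corrected values with a sentence noting the change in counting method. Label the spreadsheet's input column as already corrected for dilution so the factor doesn't creep back in.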